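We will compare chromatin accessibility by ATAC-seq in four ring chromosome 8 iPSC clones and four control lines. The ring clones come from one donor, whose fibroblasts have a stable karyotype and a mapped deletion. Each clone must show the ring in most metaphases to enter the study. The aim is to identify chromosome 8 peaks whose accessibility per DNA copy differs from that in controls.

**Source of copy numbers.** Each clone will be normalised to its own measured dosage. Ring-bearing iPSCs can acquire losses and gains along that chromosome despite stable donor cells, and banding can greatly understate them. With the donor's map as the denominator, a newly deleted segment could be mistaken for closed chromatin.

**Sampling.** We will split every harvest, using one part for nuclei and the other for genomic DNA.

**Measurement.** The DNA will go on a CGH + SNP array, read alongside the donor profile and at least 25–50 banded metaphases. SNP probes will check for replacement of the ring by a second copy of the normal homologue. We will also inspect the other chromosomes, particularly for trisomy 12 or 17.

**Calculation.** With a calibrated signal and a two-copy reference, a segment's log2 ratio L gives mean copy number C = 2 × 2^L. Library-normalised peak signal will be divided by C/2.

**Decision rule.** Donor breakpoints will be retained where the harvest matches them. For a changed clone, we will first try relabelling from its own array, and substitute a verified clone if it no longer suits the comparison.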